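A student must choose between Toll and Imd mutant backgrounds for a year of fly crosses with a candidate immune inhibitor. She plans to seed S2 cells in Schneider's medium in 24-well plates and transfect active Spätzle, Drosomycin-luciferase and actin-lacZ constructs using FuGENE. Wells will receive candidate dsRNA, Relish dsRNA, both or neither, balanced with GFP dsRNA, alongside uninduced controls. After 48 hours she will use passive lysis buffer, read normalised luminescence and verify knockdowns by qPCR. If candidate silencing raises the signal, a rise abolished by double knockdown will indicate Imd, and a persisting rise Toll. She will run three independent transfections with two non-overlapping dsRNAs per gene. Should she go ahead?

Consider what an S2 cell experiences over those 48 hours. It takes up the plasmids, begins secreting active Spätzle and receives a sustained signal through Toll, sending Dif and Dorsal to the Drosomycin promoter. At no point do we give it an Imd stimulus. If the candidate normally restrains activated Imd signalling, it may have little to restrain here, and our reporter responds only weakly to that pathway anyway. We could easily miss an Imd inhibitor, or label an inhibitor of both pathways as specific to Toll.

Now suppose the signal rises and Relish knockdown abolishes the rise. We might be seeing release of basal Imd activity, which the uninduced wells would help reveal. But Relish can also contribute to Drosomycin transcription alongside Dif and Dorsal, including through mixed dimers, although labs report mixed results on whether the Toll-driven reporter needs it. Removing it could therefore flatten a rise that began with stronger Toll signalling, sending her towards the wrong flies. A persisting rise fits Toll better, although leftover Relish protein could sustain it despite a convincing qPCR result.

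The handling is less troubling. GFP dsRNA balances the RNA load, two independent dsRNAs make off-target effects unlikely, and actin-lacZ accounts for transfection and lysis differences. Forty-eight hours is a reasonable window for expression and knockdown. None of that, however, makes dependence on Relish a clean test of where the candidate acts.

I would make one change before she chooses her crosses. We should add a parallel Imd arm, induced by PGRP-LC or Imd expression and read with Diptericin-luciferase, with its own uninduced controls, and base the choice on which arm candidate silencing enhances. A rise confined to the Spätzle arm would favour Toll, one confined to the new arm would favour Imd, and a rise in both would suggest a shared regulator. I am fairly confident that the original rule carries a real risk of misdirecting her year.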